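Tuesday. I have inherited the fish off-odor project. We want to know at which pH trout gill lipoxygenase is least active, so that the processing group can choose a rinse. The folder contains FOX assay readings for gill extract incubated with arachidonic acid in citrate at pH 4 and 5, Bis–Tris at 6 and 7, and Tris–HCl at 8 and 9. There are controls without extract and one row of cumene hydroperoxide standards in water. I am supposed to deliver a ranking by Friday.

Can I assume that equal peroxide gives equal color in these six solutions? It is tempting, with so much perchloric acid in the reagent. But the response still depends on the starting buffer and pH, by as much as about twofold, and tends to climb with pH within a buffer. My "least active" condition could simply be the one that develops color worst. Standards in water cannot tell me, and neither can more replicates.

So I need six curves, each with its own blank, made from the same bottles and at the same strength as the incubations. I will repeat the reactions beside them, add 150 µL of fresh reagent to each 30 µL, and read at 570 nm after 15 minutes. Then I will subtract each control, divide by the linear slope belonging to that solution, and rank the resulting rates.

I should label these as cumene equivalents, since arachidonic hydroperoxide gives roughly a third less color. The buffer effect is only documented for cumene, so I will also spike all six with the real product and compare recoveries.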